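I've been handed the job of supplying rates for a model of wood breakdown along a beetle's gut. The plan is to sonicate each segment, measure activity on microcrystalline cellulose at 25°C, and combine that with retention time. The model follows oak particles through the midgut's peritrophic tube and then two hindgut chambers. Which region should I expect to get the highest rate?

The model describes an inner space, while the measurement covers that space and everything attached to it. Joint recovery makes neighbours look like partners. I remember that Hsp70, a chaperone found in preparations of stalled ribosomes, can seem bound to the new protein chain when it actually contacts the ribosome, probably at a site uncovered during purification.

Here the supposed partners are enzyme and oak, and the enzyme's other possible home is the epithelium. I expect the midgut to come first, perhaps severalfold, but misleadingly. In one beetle only about a fifth of its activity is luminal, and the combined hindgut leads on contents, though the evidence is slight. My model could give the midgut several times its real capacity.

The rates must therefore come from luminal contents, assayed separately from walls. Before sonicating, I'll cut open each segment and the peritrophic tube in 100 µL of cold buffer at the region's pH, and gently wash out the oak. I'll spin at 20,000 × g for ten minutes and also extract the pellet with detergent, since particles can carry half the anterior hindgut's luminal activity. The two luminal extracts, summed, go into the model, and wall values get their own table.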